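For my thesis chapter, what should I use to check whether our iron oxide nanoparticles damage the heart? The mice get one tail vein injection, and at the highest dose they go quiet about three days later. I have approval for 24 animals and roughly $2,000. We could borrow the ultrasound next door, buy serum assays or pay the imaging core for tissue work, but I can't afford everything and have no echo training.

I'd spend the money on serum cardiac troponin I, sampled before the mice go quiet, plus histology. Troponin can rise while they look healthy and be normal by the time they're ill, despite lasting damage. Skip echo for now, since beginner scans are variable enough to hide a modest effect. Going quiet isn't specific to the heart, and most injected iron oxide ends up in the liver and spleen, so examine those too.

Use four groups of six: vehicle, low, middle and high dose, randomized and balanced by sex if you use both. That will only detect fairly large effects, so if dose response isn't essential, three groups of eight are better. Weigh and score them daily, more often around day three, with humane endpoints agreed beforehand.

Take about 75 microliters of saphenous blood at 24 and 48 hours, adding 6 to 8 hours if blood limits allow. How long troponin stays up varies between labs and may differ for nanoparticles, so compare the times in your own mice. Check that your approval covers these bleeds and that they give enough serum for your kit. If not, use terminal vehicle and high-dose groups at 24 and 48 hours, six each.

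At necropsy (day three with survival bleeds), bleed from the vena cava, because cardiac puncture can falsely raise troponin. Freeze serum in aliquots at minus 80. Flush the heart with saline, weigh it and save a sliver in glutaraldehyde. Fix the rest in 10% neutral buffered formalin for 24 to 48 hours, along with liver, spleen, kidney and lung. Ask for H&E at three heart levels and Prussian blue on adjacent sections, scored blind. Iron staining alone shows deposition, so look for necrosis or inflammation alongside it. Clean sections don't overrule raised troponin, so if they disagree, consider electron microscopy on the sliver.

Get quotes, but allow roughly $700 for a high-sensitivity mouse troponin plate, $900 for histology and $400 for ALT, urea and supplies. One plate won't hold everything in duplicate, so run vehicle and high dose first, and section those groups first too. Before dosing, test the particles for endotoxin and aggregation, and spike some into a troponin control, since they can interfere with optical assays.

If someone experienced next door will scan for you, add baseline and day-three echo, which can catch dysfunction without cell death. Describe a negative result as no detectable myocardial injury at the times sampled.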